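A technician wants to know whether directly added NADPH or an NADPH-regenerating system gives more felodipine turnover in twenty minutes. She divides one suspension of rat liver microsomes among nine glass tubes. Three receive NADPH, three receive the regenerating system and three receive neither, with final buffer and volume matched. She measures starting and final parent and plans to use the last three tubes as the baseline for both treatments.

Begin with a balance for each tube. If S is starting parent, B is background loss and M is NADPH-dependent loss, the final measurement is P = S − B − M. A tube lacking cofactor gives C = S − B′. Subtracting yields:

C − P = M + (B − B′).

The subtraction therefore isolates M whenever the two backgrounds agree. For a hydrophobic drug, they can disagree by tens of percentage points if the control contains a different microsome preparation, enough to account for all the apparent metabolism.

Here, all nine tubes were filled from one suspension and share the same vessel type, buffer and duration. The control belongs to the very preparation being tested, so B − B′ vanishes apart from experimental scatter.

Her planned calculation is correct. For each cofactor supply, she should use the replicate means to obtain:

Percent depletion = 100 × (C − P) / S.

She can then compare the two values against their replicate variation. The same three baseline tubes serve both treatments.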